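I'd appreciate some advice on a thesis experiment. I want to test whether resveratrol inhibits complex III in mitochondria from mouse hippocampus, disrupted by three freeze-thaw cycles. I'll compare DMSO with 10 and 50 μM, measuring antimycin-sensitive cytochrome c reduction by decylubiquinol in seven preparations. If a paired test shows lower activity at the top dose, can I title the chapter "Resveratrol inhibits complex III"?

That test won't justify the title. Expect lower calculated activity at 50 μM, but the loss appears to come from extra antimycin-insensitive reduction, with the total undiminished. For each dose, chart the total, the insensitive rate and their difference in matching absolute units, and take changes from the same preparation's DMSO control. Should the total drop with the background steady, you have support for your title. Should the background grow as the difference falls, inhibition is still undecided, so describe those two changes and save the title until an independent method backs it.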